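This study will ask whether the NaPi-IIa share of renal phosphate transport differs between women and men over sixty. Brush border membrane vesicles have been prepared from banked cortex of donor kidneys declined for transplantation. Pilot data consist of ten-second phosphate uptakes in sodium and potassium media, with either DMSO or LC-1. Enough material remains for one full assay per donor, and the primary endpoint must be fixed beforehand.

The endpoint will rest on BAY-767, a selective NaPi-IIa blocker. LC-1 sensitivity is unsuitable because it includes NaPi-IIb and NaPi-IIc, adding approximately 20–40 percentage points and potentially doubling the estimate at this age.

Each donor's sodium-dependent uptake will be determined concurrently under DMSO (V), BAY-767 (S), and LC-1 (P). We will compare 100 × (V − S)/V between sexes. Secondary endpoints will be the combined NaPi-IIb/c share, 100 × (S − P)/V, and the non-SLC34 share, 100 × P/V. Estimates will be flagged as provisional if either inhibitor's titration fails to level off.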